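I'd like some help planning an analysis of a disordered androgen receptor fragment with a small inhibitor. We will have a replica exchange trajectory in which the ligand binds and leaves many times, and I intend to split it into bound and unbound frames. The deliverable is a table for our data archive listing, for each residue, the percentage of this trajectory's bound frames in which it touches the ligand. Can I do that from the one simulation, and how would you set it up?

Yes, the one simulation contains everything you need.

Splitting a trajectory this way causes trouble when the unbound frames stand in for the protein without ligand. In this fragment, those frames are more expanded than a separate ligand-free simulation, so using them as a reference suggests that binding compacts the chain. That concern belongs to claims about how a ligand changes the protein.

Your table describes contacts within this trajectory's bound frames. The unbound frames enter neither its numerator nor its denominator, and nothing is subtracted from a baseline. Whatever makes them more expanded, your percentages remain a correct description of the frames you are archiving.

Take the replica at your temperature of interest, and keep frames in which any protein heavy atom is within 6.0 Å of a ligand heavy atom. For each residue, count the retained frames where that residue meets the same criterion. Divide by the number of retained frames and multiply by 100. Put the contact definition in the column heading and deposit the table.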